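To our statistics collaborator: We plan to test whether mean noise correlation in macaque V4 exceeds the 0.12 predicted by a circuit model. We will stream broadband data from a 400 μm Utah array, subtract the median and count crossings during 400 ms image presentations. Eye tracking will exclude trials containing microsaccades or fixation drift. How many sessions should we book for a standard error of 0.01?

Eye movements would be most reviewers' first concern, and your exclusions cover that. Before calculating a sample size, however, I notice that you are comparing an absolute correlation with a fixed number, using detectors that share their surroundings. Whatever sets off several detectors together adds a positive bias, which recurs in every replicate. Replication then narrows the interval around the wrong value.

On these arrays, subtracting the median leaves locally shared voltage that can send separate electrodes over threshold together, with no obvious change in waveforms. For Poisson-like counts with a shared artifact fraction c, the observed correlation is about c + (1 − c) times the true one. A true 0.10 with 5% contamination becomes 0.145, and you would wrongly declare the prediction exceeded. Evidence on the typical size is thin, so we need your own figure.

Book a few pilot sessions and keep the continuous voltage. After filtering and median subtraction, whiten across channels using ZCA. Mark excursions over 3σ, re-estimate the unwhitened covariance without them, and whiten afresh with this background estimate. Only then detect spikes, starting at −6σ. Confirm that coincidences within ±0.5 ms are close to the partner's rate times 1 ms, and match rates if they fall. Then take the between-session standard deviation s of the whitened mean correlations, and treat (s/0.01)² sessions as a minimum, since sessions on one array resample the same electrodes and the final standard error must allow for that dependence.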